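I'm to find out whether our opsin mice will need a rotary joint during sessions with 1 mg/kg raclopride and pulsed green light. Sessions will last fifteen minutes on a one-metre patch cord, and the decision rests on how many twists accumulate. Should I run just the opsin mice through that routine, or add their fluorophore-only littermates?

Drug and visible light together, with no opsin-free group, gives me pause. A stimulus that does nothing alone can start to matter once an animal's state changes. Under raclopride, light delivery can itself increase locomotion, possibly by rousing the mice, and so make a blocked circuit appear to work.

That may well happen in my sessions. To mislead me, though, it would have to be credited to the opsin, and I'm attributing nothing. The cord twists just as much whatever makes the mouse turn. Any movement provoked by the flashes belongs in my count, since it will be there in the real sessions too.

I'll run only the opsin mice, at the intended dose and light settings for the full fifteen minutes, and fit the joint if the twisting exceeds what the cord tolerates.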